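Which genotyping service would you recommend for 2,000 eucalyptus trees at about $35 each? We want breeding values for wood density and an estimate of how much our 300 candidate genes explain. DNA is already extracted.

I'd use the Axiom 72K Eucalyptus array, through Thermo Fisher or an Axiom service lab. It covers the main plantation species, gives consistent calls across batches, and is dense enough for wood density breeding values. Your budget is plausible at 2,000 samples, but get two quotes including shipping and genotype calling, and ask about consortium pricing.

There are two good alternatives.

- Targeted capture, such as Capture-Seq from LGC, is better if you need variants within the candidate genes themselves. Include genome-wide probes and check the design fee.
- Low-pass sequencing at 1 to 2x is better if you have a suitable reference panel or can sequence the parents deeply for imputation.

Before ordering, check how many of your genes have an array SNP within about 5 kb that is polymorphic in your species. If many lack one, choose capture.

Estimate their contribution by fitting candidate and background relationship matrices together, then compare with matched random gene sets. In related trees, almost any 300 genes will capture some variance simply by tracking families.

Send one pilot plate first, including a few duplicates and known parents, because polyphenols and polysaccharides in eucalyptus DNA can cause failures.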